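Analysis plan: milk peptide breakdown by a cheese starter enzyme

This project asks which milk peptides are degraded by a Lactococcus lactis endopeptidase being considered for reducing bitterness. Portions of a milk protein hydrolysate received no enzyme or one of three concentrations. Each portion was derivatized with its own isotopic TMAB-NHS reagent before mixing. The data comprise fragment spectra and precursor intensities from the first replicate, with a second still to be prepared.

Eligibility. Only sequences lacking Tyr, His and Cys will be quantified. Contaminants in the labeling reagents can iodinate the first two residues and cyanylate the third, to a different extent for each tag. Deleting just the modified species would leave their depleted parents looking like substrates, and normalization cannot repair a residue-specific loss. All forms of these peptides will therefore be excluded, whether they fall, rise or stay level.

Identification. Searches will specify TMAB at N-termini and Lys, with variable oxidized Met, monoiodinated (+125.897 Da) and diiodinated (+251.793 Da) Tyr and His, and cyanylated Cys (+24.995 Da). Tag number, charge and fragments must agree with each assignment.

Scoring. Degradation will equal 1 − treated intensity / untreated intensity. Given a consistent concentration trend, at least 60% at the highest concentration will define good substrates, and 20–60% weak ones. Accumulating products will be listed separately.

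Controls. The second replicate will use rotated tags. Because not every batch is known to be affected, identical untreated portions will also receive each tag. Eligibility will widen only if their channels agree and side products are negligible.

Reporting. Excluded peptides will be described as untested, and any relevant to bitterness will be measured label-free.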